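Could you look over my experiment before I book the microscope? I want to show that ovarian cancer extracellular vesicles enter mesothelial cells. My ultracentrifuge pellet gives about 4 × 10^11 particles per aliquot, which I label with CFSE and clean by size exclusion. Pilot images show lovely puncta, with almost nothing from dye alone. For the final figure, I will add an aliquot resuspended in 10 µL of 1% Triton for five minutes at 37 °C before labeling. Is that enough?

Plan for the possibility that your Triton panel will look just like your main panel. The dye reacts with protein and the column sorts by size, so any vesicles that resist lysis, or aggregates present before or after it, can still make puncta.

1. Revisit the lysis conditions. Multiply the microliters of 1% Triton by 10^11 and divide by the particle count to estimate detergent molecules per lipid. You have about 2.5, which may be too few. Try, for example, 100 µL and a longer incubation alongside your current conditions.

2. Find out what leaves the column, which is the most important step. Count particles, read fluorescence, and obtain electron micrographs with and without treatment. Intact bilayers mean that lysis is unfinished. Fluorescent particles lacking bilayers point toward aggregates and warrant a density gradient.

3. Add buffer and unconditioned medium taken through the whole procedure to your dye control. These cover autofluorescence and serum particles, though aggregates released by the cancer cells remain possible.

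4. Begin with equal amounts of pellet and give cells the same eluate volume. Matching particle counts afterward would undo the loss you are testing. Dilute the untreated eluate serially to confirm that imaging registers a substantial decrease.

5. Fix a threshold using your blanks, discard large autofluorescent debris, and quantify fluorescent area. Work out 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval from separate preparations. A nonsignificant difference can still hide a partial reduction.

A small percentage supports a detergent-sensitive origin. If it stays near 100, uptake remains possible, but your legend should say "cell-associated CFSE-labeled material" until you know why.

Direct evidence for this behavior is limited to one tumor vesicle source, and these adjustments are reasoned precautions. Your preparation may differ, so let step 2 guide you.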